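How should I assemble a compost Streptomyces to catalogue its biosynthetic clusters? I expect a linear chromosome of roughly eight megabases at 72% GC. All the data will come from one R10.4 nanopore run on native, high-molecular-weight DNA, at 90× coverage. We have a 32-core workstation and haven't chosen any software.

Most people will warn you about nanopore indels, but with R10.4 at that depth, short-read polishing adds little.

The subtler issue with any catalogue is whether some entries were screened out on the way in, since depth cannot undo a consistent bias. PCR surveys of plant transposons can miss genuine junctions this way, probably because neighbouring sequence hampers amplification or alignment. In genomes as GC-rich as yours, hybrid assemblers can similarly lose whole clusters. Results vary by lab, so people using them should check against an independent long-read assembly.

That failure requires an Illumina graph whose gaps the final assembly inherits. Your data will consist entirely of unamplified long reads, so no such graph will exist. Use an ordinary long-read assembler such as Flye, apply its standard polishing, and annotate the clusters with antiSMASH as usual.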